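Processing a DNA mixture can deplete particular members until they seem absent.

When evenly mixed synthetic designs are cloned into bacteria, many can become rare, for reasons still unresolved. Picking extra colonies mostly finds the same favoured designs again.

When CRISPR-edited cells are sequenced individually, long deletions can be undercounted relative to bulk sequencing. Possibly their shorter products are recovered too weakly to clear each cell's read filter, so editing appears lower than it is.

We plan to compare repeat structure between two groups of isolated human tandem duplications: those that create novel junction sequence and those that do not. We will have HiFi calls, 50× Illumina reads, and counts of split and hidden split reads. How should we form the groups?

Grouping by read support would let uneven recovery pass for biology. The cases match in pattern, though not necessarily in mechanism.

| Part | Cloning | Edited cells | Duplications |
|---|---|---|---|
| Missed member | Design | Long deletion | Junction |
| Readout | Colonies | Cell genotypes | Split reads |
| Independent view | Input pool | Bulk reads | Long reads |

The "no novel sequence" group would be badly inflated. About three quarters of unsupported duplications have distinctive junctions with very few correct reads, probably because they sequence poorly.

Build accurate alternative alleles from the HiFi reads. Group them by the proportion of read-length breakpoint windows that fit a duplication-bearing reference better than the original, using below 0.3 and at least 0.5. Then count error-free Illumina reads over each junction, and flag distinctive ones with fewer than five as probably poorly sequenced.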